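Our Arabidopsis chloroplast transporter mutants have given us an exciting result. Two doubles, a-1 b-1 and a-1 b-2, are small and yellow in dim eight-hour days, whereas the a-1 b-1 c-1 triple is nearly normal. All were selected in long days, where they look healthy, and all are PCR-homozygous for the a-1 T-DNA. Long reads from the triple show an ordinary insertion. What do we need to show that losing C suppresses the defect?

The natural first move is to cite the two agreeing doubles and the triple's sequence as proof that the material is sound. Yet both doubles inherited a-1, and both could carry a neighbouring rearrangement that the triple lacks. One homozygous stock can supply both versions with identical PCR bands, and long days may conceal the difference. That would mimic suppression.

Sequence each double with long reads from your experimental seed, and build separate assemblies around a-1. For all three lines, examine depth relative to the genome-wide median over several hundred kilobases in each direction. Normal sequence sits near 1, while duplications sit near 1.5 if heterozygous and 2 if homozygous. Resolve any junctions from split reads.

Also sow the a-1 stock in dim short days and look for distinct classes of individuals. If you find a variant, test whether yellowing segregates with it. Finally, rebuild the double and triple with an independent allele of A. Suppression is convincing if the contrast survives that replacement.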